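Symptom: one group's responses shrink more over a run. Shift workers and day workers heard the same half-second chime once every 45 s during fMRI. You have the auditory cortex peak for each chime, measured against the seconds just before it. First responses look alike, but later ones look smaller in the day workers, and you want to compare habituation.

BOLD timecourses are built from each stimulus's rise and subsequent undershoot. When stimuli come in quick succession, the undershoots accumulate and depress later responses, so groups can seem to habituate differently merely because their undershoots differ. Your chimes are 45 s apart, which gives each response, undershoot included, time to finish before the next begins. Nothing accumulates, and no undershoot adjustment is needed. Go ahead with the ordinary analysis: subtract each person's mean early peak from their mean late peak, and compare that change between groups with a confidence interval.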